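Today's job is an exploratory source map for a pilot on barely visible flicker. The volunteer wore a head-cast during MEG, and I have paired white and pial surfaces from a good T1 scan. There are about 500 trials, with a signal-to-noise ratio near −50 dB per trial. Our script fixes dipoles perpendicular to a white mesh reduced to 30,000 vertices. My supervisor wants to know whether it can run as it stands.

Would different orientations change anything here? They matter when an evoked response is strong and the head is still, because errors of roughly 15° then become detectable. With such data I would point each dipole from its white vertex to the matching pial vertex, about 25° away from the normal. I wouldn't bother with finer or patch-averaged white normals even then, since they only shift it about 10°.

But this pilot is at −50 dB per trial. Averaging 500 trials with independent noise buys about 27 dB, which still leaves the signal well under the noise. At that level I expect the candidate orientations to be indistinguishable. The head-cast and good anatomy cannot make up for so little signal.

So the script can run unchanged. I'll keep the decimated white normals, check the co-registration, compute the lead fields and invert the average. I'll label the map as tentative because of the noise, and avoid reading anything into exact peak positions. If a later version of the experiment produces a strong response, I'll reconsider the orientations then.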